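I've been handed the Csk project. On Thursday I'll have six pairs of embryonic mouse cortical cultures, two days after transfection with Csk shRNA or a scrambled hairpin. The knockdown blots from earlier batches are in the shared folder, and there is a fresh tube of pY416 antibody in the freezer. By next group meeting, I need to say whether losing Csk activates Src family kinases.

Csk works at the plasma membrane, so unaffected kinase deeper inside could keep my whole-lysate pY416 nearly flat. I need to enrich the membrane pool.

I'll surface-biotinylate intact neurons at 4°C, quench, lyse in 1% Triton with phosphatase inhibitors, save some input, and capture the rest on streptavidin. I can't lyse in SDS, because the unlabeled kinases must stay attached to labeled surface proteins.

Keeping loaded proportions constant, I'll calculate R = pull-down pY416 / input pY416. Knockdown R exceeding its paired control, with steady input, would support local activation.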